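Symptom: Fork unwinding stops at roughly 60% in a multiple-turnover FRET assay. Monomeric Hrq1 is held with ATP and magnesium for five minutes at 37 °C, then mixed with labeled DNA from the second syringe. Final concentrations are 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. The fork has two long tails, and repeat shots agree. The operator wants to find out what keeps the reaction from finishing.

Diagnosis: Hrq1 can give a misleadingly low endpoint when it is equilibrated with DNA and only then receives ATP. Here it already spends the preincubation with ATP and magnesium, and DNA starts the reaction. That explanation does not apply, so proceed with the ordinary checks, beginning with reannealing.

1. Verify the scale. Measure intact fork and fully separated labeled strands in the reaction buffer. Calculate the unwound fraction as (signal − intact signal)/(separated signal − intact signal). A wrong reference can make a finished reaction look incomplete.

2. Measure reannealing. Combine the separate strands at assay concentration and temperature, with and without protein, and watch for FRET to return. Pairing on the timescale of the assay suggests that the plateau balances opening against closing. Titrate an unlabeled capture strand into the unwinding reaction to test this. Begin low, since the added strand can also sequester helicase.

3. Look for inactivation. Repeat the reaction in a cuvette and add fresh enzyme at the plateau, using buffer alone as a control. Renewed unwinding suggests that active protein was limiting. Confirm decay by aging enzyme for the length of a run before assaying it.

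4. Check the ATP supply. Estimate loss in the syringe as basal kcat × syringe enzyme concentration × holding time, and allow for further hydrolysis after mixing. If the loss is substantial, shorten the hold or include a regenerating system. Simply raising ATP can reduce activity, possibly by changing the magnesium balance.

Remedy: Correct whichever factor the checks identify, then fit the new traces with one exponential, or two if necessary, and compare total amplitudes and rates. Record the endpoint as a multiple-turnover yield for this fork, started with DNA. It does not measure how far one bound enzyme travels.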